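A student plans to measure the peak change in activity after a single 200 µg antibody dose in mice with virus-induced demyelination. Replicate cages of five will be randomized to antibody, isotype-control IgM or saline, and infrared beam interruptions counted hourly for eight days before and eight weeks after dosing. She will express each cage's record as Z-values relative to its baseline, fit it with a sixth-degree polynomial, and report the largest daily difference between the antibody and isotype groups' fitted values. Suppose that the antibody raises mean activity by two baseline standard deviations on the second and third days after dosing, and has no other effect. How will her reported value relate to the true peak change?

The record spans 64 days, and a sixth-degree polynomial has only seven coefficients with which to describe it. Such a curve can follow changes lasting roughly ten days or more, whereas the supposed effect lasts two. Because least-squares fitting is linear, shared trends cancel in expectation between the groups, and the expected difference between their curves is simply the polynomial fitted to that brief pulse.

The pulse has an area of two standard deviations times two days, or four standard-deviation-days. Near the tenth day of the record, each day's data contribute roughly a tenth of the fitted value there. The fitted peak is therefore about 0.4 standard deviations, with the remainder spread into a broad hump and smaller ripples. Hourly sampling does not help, because the polynomial's degree sets the resolution. Nor does adding cages, which only estimates the flattened curve more precisely.

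The polynomial could also manufacture slow differences from noise, especially near the ends of the record, and choosing the largest difference biases the result upward. To restore the true value, this would have to contribute about 1.6 standard deviations, which is unlikely after averaging over days and randomized cages unless the cages drift markedly apart. Noise could compete with a hump of 0.4 and move the reported maximum to the wrong day, but flattening is the dominant error.

Her reported value will substantially underestimate the true peak, probably at roughly 0.4 to 0.5 standard deviations instead of 2, or a fifth to a quarter of it. The effect will also look falsely prolonged and may appear to begin before dosing. She should compare unsmoothed daily cage means between the antibody and isotype groups, using a prespecified early window or a cage-level permutation test of the maximum, and reserve the polynomial for slow trends.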